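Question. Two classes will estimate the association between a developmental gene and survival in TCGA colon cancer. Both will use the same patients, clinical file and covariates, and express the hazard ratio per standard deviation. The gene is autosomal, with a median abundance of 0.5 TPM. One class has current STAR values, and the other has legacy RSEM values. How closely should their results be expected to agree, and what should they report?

Model answer. Updated follow-up often explains differences between releases, but it cannot here, because the clinical file is shared.

The classes differ in an upstream method that each will treat as fixed. Uncertainty estimated inside a method leaves out the consequences of choosing it, so an apparently stable answer can move when the method changes. Repeated simulations of a cyclic peptide, for example, can settle on one wrong shape because all face the same energy barrier, while another protocol finds a different shape.

Here the quantification pipeline corresponds to the simulation protocol. When reads are few, annotation and assignment rules probably contribute variation comparable to that between tumours. Either class could obtain the larger hazard ratio, and one might declare the gene prognostic while the other dismisses it.

Close agreement therefore cannot be assumed. Standard quantifications of a weak gene can correlate at only about 0.4, with roughly a third of patients crossing the median, although the evidence is too narrow to predict this gene's figures. The classes should nominate a primary source before fitting, exchange values, and calculate correlations and median agreement. They should present these with both per-standard-deviation estimates and intervals from their identical Cox models, naming each pipeline and release. Differing conclusions should be labelled processing-sensitive, though significance in only one class does not show that the estimates differ statistically.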